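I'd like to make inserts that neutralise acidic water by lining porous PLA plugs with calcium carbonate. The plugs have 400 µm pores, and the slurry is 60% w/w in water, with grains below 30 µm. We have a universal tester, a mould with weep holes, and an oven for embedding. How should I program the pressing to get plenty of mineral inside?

Those weep holes mean that your slurry can change while you load it. Any crowded suspension thickens sharply on losing a little liquid, so the time spent pushing can decide how far it travels.

Here, water probably escapes during a leisurely stroke until the carbonate is too stiff to enter. At ordinary testing speeds of 1–5 mm/min, you'll reach full load yet get scantily lined plugs, and might blame their low neutralising capacity on the design.

Plunger speed controls the filling, even with pores this wide. Compress a spare plug and pick a force below yield. Then program a single movement at 100–200 mm/min, in displacement control, that ends at that force. Check overshoot on another spare, and correct it by triggering the stop earlier, with no slowing on the approach.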